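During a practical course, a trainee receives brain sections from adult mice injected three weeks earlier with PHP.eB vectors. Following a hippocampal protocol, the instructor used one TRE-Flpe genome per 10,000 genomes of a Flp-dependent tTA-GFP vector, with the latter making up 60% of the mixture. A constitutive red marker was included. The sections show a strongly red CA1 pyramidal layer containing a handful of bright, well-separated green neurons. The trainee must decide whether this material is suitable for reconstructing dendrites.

Question 1. When would scarce green cells among many red ones indicate an unsuitable recipe?

Answer. This is a concern when a hippocampal ratio is applied to cells that switch on less readily. Leaky Flpe must start tTA feedback before GFP becomes bright. Purkinje cells need about 1:30 for useful labelling, so at 1:10,000 they could be well infected and remain almost entirely dark.

Question 2. Does that concern apply to these sections?

Answer. It does not, because these are CA1 neurons, for which 1:10,000–1:1,000 is the normal range. The GFP vector was also kept concentrated. Labelling of a few percent of infected cells is expected, and a handful of bright, isolated neurons is the intended outcome.

Question 3. What should the trainee do next?

Answer. The trainee should accept the material and leave the recipe unchanged. After recording green cells as a fraction of red pyramidal cells, the trainee should collect confocal stacks of native fluorescence and trace separable arbors, usually found slightly away from the injection centre, noting any branches cut by sectioning.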